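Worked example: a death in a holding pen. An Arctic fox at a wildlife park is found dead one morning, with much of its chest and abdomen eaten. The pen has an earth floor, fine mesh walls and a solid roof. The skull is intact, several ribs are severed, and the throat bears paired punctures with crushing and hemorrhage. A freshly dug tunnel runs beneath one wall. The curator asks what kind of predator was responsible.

Where eagles can reach a fox, they may eat the wounds they inflicted, leave the skull whole and sever ribs, so feathers in the victim's mouth can be the only clue to the attacker. This pen is roofed and meshed, which excludes an eagle, and the ordinary reading of the wounds applies. Hemorrhage shows that the fox was alive when injured, and paired punctures with crushing indicate canine teeth. Record predation by a mammal, measure the puncture spacing, swab the margins for DNA to identify the species, and block the tunnel.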